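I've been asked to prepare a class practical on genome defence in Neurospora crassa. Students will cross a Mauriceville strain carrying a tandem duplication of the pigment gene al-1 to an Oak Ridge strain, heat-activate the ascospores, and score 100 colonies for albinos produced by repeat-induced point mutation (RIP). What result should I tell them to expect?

I'm counting on a mapping strain for a function it was never chosen for. Stocks come with unadvertised traits, and these can make a real process seem absent. One common yeast plasmid carries an extra gene that reportedly undermines protein cross-linking experiments, so true contacts can go unseen.

Here the carrier must do the mutating, and Mauriceville is largely RIP-deficient, at about 5 mutations per cycle against about 135 in proficient strains. A proficient mate doesn't rescue it. Extrapolating from native repeats, I'd expect few or no albinos, and students might decide that duplications go unpunished.

I'll check each parent's competence separately, starting with the sequence of the RIP gene rid, and rebuild the duplication in a proven Oak Ridge stock. Then I'll run a pilot cross before quoting an albino frequency.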